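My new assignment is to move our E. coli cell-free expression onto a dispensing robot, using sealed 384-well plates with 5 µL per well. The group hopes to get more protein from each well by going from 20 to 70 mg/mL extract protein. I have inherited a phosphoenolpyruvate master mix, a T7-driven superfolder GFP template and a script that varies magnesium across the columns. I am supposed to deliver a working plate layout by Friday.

I must give the nucleoside triphosphates (NTPs) their own source well and vary them together with extract. A sealed well is still a batch reaction, where the NTP optimum moves upward as extract increases. The inherited script could return a whole plate of poor yields, because no magnesium setting is likely to make up for that.

Plate one will pair 20 and 70 mg/mL with 1×, 2× and 3× NTPs. At 1×, ATP and GTP are each 1 mM, while CTP and UTP are each 0.67 mM. Spare columns can extend toward 6×. I will choose a winner for each extract level, since a dose that helps at 70 may inhibit at 20.

Plate two will scan magnesium around that winner, accounting for carryover and the added nucleotide. Because the lysate autofluoresces, I will quantify unboiled samples on SDS-PAGE with GFP standards.

The starting values come from a native bacterial promoter, so with T7 I need repeat runs on different days. I should also warn the group that the likely prize is approaching our present yield, with little extra.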